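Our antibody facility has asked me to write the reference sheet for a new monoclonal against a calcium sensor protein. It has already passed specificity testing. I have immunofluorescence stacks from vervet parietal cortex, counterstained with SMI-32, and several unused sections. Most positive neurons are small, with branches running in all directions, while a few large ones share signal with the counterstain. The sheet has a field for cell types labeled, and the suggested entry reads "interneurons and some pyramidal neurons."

I can't yet support the second half of that entry. It rests entirely on SMI-32, which in macaques also stains some large multipolar neurons thought to be interneurons. They are uncommon, but an interneuron protein would single them out. Specificity testing wouldn't warn me, as both antibodies would be binding correctly. The evidence is thin and I don't know that it extends to vervets, so I need to look.

For now I'll put "large SMI-32-positive neurons of undetermined type." Even "putative pyramidal" would be copied by users as fact.

I'll reconstruct each large cell through the stack, looking for a pyramid-shaped body with a dominant apical dendrite oriented to the pia. Several equally stout dendrites will count as multipolar, and loose segments won't count at all. Then I'll run the unused sections with our monoclonal and neurogranin, at the same dilution and retrieval conditions, making sure the large cells still appear.

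If shape and neurogranin both say pyramidal, that part of the entry stays. If both say otherwise, I'll write "multipolar neurons, probably interneurons." Anything mixed goes down as unresolved.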